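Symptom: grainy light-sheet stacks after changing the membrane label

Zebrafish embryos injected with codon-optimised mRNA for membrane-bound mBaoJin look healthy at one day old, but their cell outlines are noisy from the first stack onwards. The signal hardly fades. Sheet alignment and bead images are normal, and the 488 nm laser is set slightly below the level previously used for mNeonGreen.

Raise the power. At this stage mBaoJin is dimmer than mNeonGreen, StayGold-E138D is about half as bright, and mStayGold only draws level. They offer slower bleaching, and even cautious extrapolation from purified protein can underestimate the necessary power twofold.

That ranking comes from one confocal, so measure your increase. Co-inject each green construct with equally tagged mScarlet3 and image about 20 embryos apiece at identical settings. Divide mBaoJin's mean background-subtracted green/red ratio by mNeonGreen's to obtain B. Below saturation, use the mNeonGreen power divided by B, and confirm that outlines recover.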